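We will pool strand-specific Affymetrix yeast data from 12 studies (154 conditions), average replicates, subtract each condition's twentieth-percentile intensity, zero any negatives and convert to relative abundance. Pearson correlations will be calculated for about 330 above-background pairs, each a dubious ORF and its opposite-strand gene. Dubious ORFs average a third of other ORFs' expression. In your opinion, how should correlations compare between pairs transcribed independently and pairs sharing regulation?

Pearson correlation measures whether two transcripts rise and fall together across conditions. It ignores their average levels, so a threefold difference in expression does not itself create or prevent a correlation. With 154 independent conditions, chance correlations would have a standard deviation of roughly 0.08. Conditions within a study resemble one another, so the real scatter will be wider, but about 330 pairs should still reveal a general trend.

Could the processing make unrelated partners move together? Both have the same background value subtracted and are divided by the same total. For this to imitate strong coregulation, errors in those shared quantities would have to rival each transcript's own variation. Subtraction errors matter most when both signals sit at the floor and are repeatedly set to zero. Here the pairs are above background, dubious ORFs average a substantial third of ordinary expression, and their partners are ordinary genes. The total is summed over thousands of genes, and dividing by it mainly removes differences in array brightness. Changes in abundant transcripts can shift the baseline somewhat, but that applies to independent and coregulated pairs alike, so it is unlikely to erase the difference between them.

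Measurement noise in the weaker partner will tend to shrink real correlations, although averaging replicates helps. Because the probes are strand-specific, overlapping in the genome does not mean that both probe sets simply measure the same RNA.

Independently transcribed pairs should therefore give a broad distribution centred near zero, much like randomly matched partners. Pairs that are activated and repressed together, for example through shared chromatin opening, should be clearly shifted towards positive values, though well short of one. Negative correlations would be expected where regulation is reciprocal, as when transcription of one strand suppresses the other.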